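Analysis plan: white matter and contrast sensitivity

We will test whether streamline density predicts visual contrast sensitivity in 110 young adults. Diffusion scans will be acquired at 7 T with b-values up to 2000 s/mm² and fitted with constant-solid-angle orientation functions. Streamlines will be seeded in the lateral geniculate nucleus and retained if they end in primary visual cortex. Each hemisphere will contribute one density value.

We will use standard tracking on the orientation functions as fitted. This model does often miss human pathways from the anterior cingulate to the insula and ventrolateral prefrontal cortex, where streamlines must travel laterally through deep frontal white matter dominated by anterior–posterior orientations. When those routes are missing, amplitudes in that region are divided by their across-subject standard deviation and tracking is repeated.

Our tract, the optic radiation, runs from the thalamus through temporal and parietal white matter to the occipital lobe. It is seeded and measured on its own and never enters the frontal crossing region, so that correction has no bearing on it.

After routine motion and distortion correction, we will run anatomically constrained probabilistic tracking, with the same seed count and settings for everyone. Density will be the fraction of launched streamlines that reach primary visual cortex. We will average the two hemispheres and regress contrast sensitivity on that average, adjusting for age, sex and intracranial volume. We will report the slope and its confidence interval from these uncorrected densities.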